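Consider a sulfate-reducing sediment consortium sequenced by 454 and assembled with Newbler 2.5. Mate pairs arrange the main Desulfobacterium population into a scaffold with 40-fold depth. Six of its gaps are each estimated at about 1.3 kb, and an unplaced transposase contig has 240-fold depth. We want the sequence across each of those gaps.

Since 240/40 is six, about six loci contributed to this contig. Their reads agree inside the element and diverge outside it. If assembly continues outward, the tip follows one locus and must mismatch the other five. Demanding end-to-end agreement therefore rejects true bridges, while concatenation duplicates overlaps and misplaces the tip.

It follows that we should align each gap-facing 1,000 bases locally, accepting correctly oriented extensions above 95% identity despite unaligned repeat tips. Lacking an established tip-length limit, we inspect each alignment. We then trim disagreeing tips, retain the unique flanks, and merge, counting overlaps once.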